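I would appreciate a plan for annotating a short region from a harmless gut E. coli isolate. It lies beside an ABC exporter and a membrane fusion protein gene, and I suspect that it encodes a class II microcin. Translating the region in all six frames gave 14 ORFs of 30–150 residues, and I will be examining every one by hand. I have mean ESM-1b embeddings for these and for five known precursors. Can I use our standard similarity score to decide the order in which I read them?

The usual approach is to sort by cosine similarity, and its flaw is that it can push a short, divergent peptide below the shortlist cutoff when tens of thousands of ORFs compete. For those searches, Manhattan or Euclidean distance on unnormalized ESM-1b vectors is advisable. Other groups have had varying results, so test it with known members in a whole genome if you ever scale up.

You have only 14 ORFs and will read them all, so no candidate can be lost through its rank. Go ahead with cosine.

1. Calculate q·x/(‖q‖‖x‖) for each precursor q and ORF x, and order the ORFs by their highest score.
2. Examine each for a 15–18-residue leader of the double-glycine type, with hydrophobic residues at positions −4, −7 and −12 relative to cleavage.
3. Note whether its glycine content is roughly 12–26%.
4. Record its position and orientation relative to the export genes.

Base the annotation on those features, and label any convincing ORF as a putative microcin until there is experimental support.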